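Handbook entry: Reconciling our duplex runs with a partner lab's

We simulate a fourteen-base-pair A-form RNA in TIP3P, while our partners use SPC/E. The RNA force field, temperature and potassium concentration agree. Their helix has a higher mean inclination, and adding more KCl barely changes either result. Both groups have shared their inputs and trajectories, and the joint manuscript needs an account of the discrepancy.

Such data arise when each lab loads the ions fitted to its water. SPC/E's usual K⁺ contacts the major groove and phosphates more, which probably raises inclination. The flat salt response does not exclude this: inclination plateaus once about two-thirds of the RNA charge is compensated, yet still depends on ion parameters.

1. Exchange ion parameters between the labs and run all four combinations, so that water and ions vary independently. The crossed runs are only diagnostic.
2. Share one box size and ion count, because dilution changes contacts.
3. Drop two pairs from each end, since they fray, and estimate inclination's uncertainty from replicates.
4. Average the inclination change on moving from our ions to theirs across both waters. Subtract this from the between-lab gap to obtain water's share, and report an interaction if the two changes clearly differ.
5. Count cations within about 3.5 Å of RNA, because concentration does not measure binding. Credit ions if counts and inclination follow them together.

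Few systems have been checked, so await these controls before concluding.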